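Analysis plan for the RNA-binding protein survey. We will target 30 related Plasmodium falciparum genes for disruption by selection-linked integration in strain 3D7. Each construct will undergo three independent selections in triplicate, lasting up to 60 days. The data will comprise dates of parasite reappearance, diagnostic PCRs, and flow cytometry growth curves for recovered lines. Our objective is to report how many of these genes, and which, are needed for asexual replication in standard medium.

Targets yielding no integrants will be classified as undetermined and excluded from the essential count. Replicate selections protect against chance losses, but cannot distinguish lethality from a defective construct or resistant locus.

We will compare the number of failures with 30f, where f is the failure rate for dispensable genes. A provisional f of one in six predicts five failures even if no gene is essential. Because support for that value is limited, we will also estimate it from known dispensable targets. If the family is largely redundant, most failures may be technical.

Undetermined genes will be checked for verified published knockouts. Genome-wide predictions and knockdown reports will be tabulated separately and will not decide classification. Remaining genes will undergo DiCre excision, confirmed by PCR and, where detectable, protein loss. Growth will be compared with mock treatment over approximately four cycles.

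"Essential" will require that verified inactivation stops proliferation, preferably in independent clones. "Dispensable in vitro" will require a verified mutant that keeps proliferating, with any growth defect reported separately. We will publish totals for all three categories, applying only to asexual growth under our conditions.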